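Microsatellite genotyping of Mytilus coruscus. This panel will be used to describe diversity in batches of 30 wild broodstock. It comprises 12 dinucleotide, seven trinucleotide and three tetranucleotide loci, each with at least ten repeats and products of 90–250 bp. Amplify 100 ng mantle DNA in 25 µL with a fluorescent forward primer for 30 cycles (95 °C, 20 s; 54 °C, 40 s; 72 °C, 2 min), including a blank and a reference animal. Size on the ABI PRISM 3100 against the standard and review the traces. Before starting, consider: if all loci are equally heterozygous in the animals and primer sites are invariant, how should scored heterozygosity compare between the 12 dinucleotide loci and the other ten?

Fluorescent microsatellite typing was developed largely on human and other mammalian DNA. It relies on diploid nuclear loci, conserved primer sites, amplifiable template and alleles that can be resolved by length. Mussels most often violate the primer requirement, because abundant flanking variation produces null alleles, but that is excluded here. Mantle can contain gonad, yet the pooled gametes carry the animal's own two alleles, and the unusual mitochondrial inheritance of Mytilus does not affect nuclear markers.

The main candidate for a difference between repeat classes is stutter. Dinucleotides slip more than longer motifs, so the shorter allele of a heterozygote can coincide with the stutter of an allele 2 bp longer. However, capillary electrophoresis resolves these sizes, and the patterns differ. A homozygote normally shows a declining ladder below its main peak, whereas an adjacent heterozygote has a shorter peak reinforced by stutter, usually as tall as the longer one or taller. Trace review distinguishes them. As a rough illustration, if a fifth of heterozygotes had adjacent alleles and a tenth of those were miscalled, a heterozygosity of 0.80 would fall by only 0.016. That is below the sampling error of roughly 0.03 for the difference between 360 and 300 genotypes.

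Long-allele dropout is the other candidate. It becomes serious with scarce or degraded template or very large size differences. Here, 100 ng supplies tens of thousands of genome copies, products are only 90–250 bp, and two minutes of extension is ample. Longer alleles may give lower peaks, but they should seldom disappear in either class.

Scored heterozygosity should therefore be about the same at the 12 dinucleotide loci as at the other ten, and close to the true value in both groups. The dinucleotide traces will show more stutter and take more care to read, but no substantial heterozygote deficit is expected.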